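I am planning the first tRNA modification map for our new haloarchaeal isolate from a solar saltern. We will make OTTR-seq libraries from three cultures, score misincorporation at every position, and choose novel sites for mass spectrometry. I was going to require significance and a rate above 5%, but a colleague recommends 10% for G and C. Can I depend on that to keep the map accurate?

It is a reasonable first setting, provided you check it in your libraries. With 5% everywhere, you risk spending instrument time on modifications that do not exist. In archaeal OTTR-seq, G and C positions with no known modification run higher than A and U, and often clear both 5% and a base-specific significance test. Deeper sequencing will not rescue you, since any site steadily above the test threshold eventually becomes significant.

I would not promise that the split beats simply raising the cutoff for everything, and your isolate or enzyme may shift the appropriate values. Here is how I would proceed.

1. Include unmodified transcripts of several of the isolate's tRNAs in the same preparation. This matters most, as a new organism offers few positions established as unmodified. Any such positions you do use should be well covered and away from known modifications.

2. From mature tRNA reads, calculate each position's misincorporation rate, and group positions by reference base.

3. Test each site with a beta model against the 75th percentile of rates for its base, then adjust for multiple testing.

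4. In the controls, find the fraction of positions that are significant and above 5%, separately for A, C, G and U.

5. If background is well under 5% for all four, keep your original cutoff. If G or C passes clearly more often than A and U, raise that base to 10% and see how many control positions still pass. With both raised, high confidence means adjusted p < 0.05 and a rate above 10% for G/C or 5% for A/U.

6. Label weaker significant sites as moderate-confidence candidates, since they include both true modifications and false positives. Mark the remainder as uncalled, because pseudouridine and other modifications that barely affect the enzyme will be missed.

Prepare the control transcripts before making libraries, and choose your first mass spectrometry targets from the high-confidence set.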